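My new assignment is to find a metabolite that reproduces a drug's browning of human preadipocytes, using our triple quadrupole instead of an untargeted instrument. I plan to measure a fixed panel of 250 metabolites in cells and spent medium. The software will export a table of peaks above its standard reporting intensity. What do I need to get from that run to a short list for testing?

A fixed panel does not change the biology. In human preadipocytes, a metabolite can decline inside treated cells, climb in the medium and still brown cells when added. Sorting my export for cellular increases would lose it. The reporting cutoff could hide its medium signal too, because intensity thresholds remove weak peaks that are real.

What I most need is another treatment: a related drug, ideally sharing the target, that I confirm does not cause browning. I will run cells and medium at baseline and after 24 hours of vehicle or either drug, with six biological replicates.

Once I have controlled the false discovery rate and excluded medium ingredients and medium-only shifts, I will flag everything changed by the browning drug but not the relative (Tukey test, p < 0.05), regardless of sign. For each flag I will open the raw medium chromatogram, even where the export is blank.

Those flagged compounds, including the depleted ones, will be my first titrations, with browning scored against vehicle and a positive control and viability measured in parallel.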